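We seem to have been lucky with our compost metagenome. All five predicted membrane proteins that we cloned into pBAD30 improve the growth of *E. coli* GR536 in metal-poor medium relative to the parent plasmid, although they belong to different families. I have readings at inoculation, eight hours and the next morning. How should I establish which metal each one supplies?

First check that they supply any. All five share an interrupted cloning site, and that alone could explain your hits. Intact pBAD30 promotes killing of GR536 by its resident prophage, ϕ80, and disrupting the site eases the killing.

The decisive experiment sets your clones and parent plasmid beside three more cultures: the plasmid-free strain, a cloning-site deletion, and an insert with no transport role. If those three match your hits while the parent plasmid lags, you are probably looking at an artefact.

Your three time points would miss lysis followed by recovery. Collect about ten readings an hour, keep the axis linear, and look for faltering before OD600 reaches roughly 0.25. Include metal-replete wells, where starvation should not occur.

Next, titre cleared culture fluid from that window on susceptible cells. Multiply plaques by fold dilution and divide by millilitres spotted to get plaque-forming units per millilitre. Count colonies too, because a culture can shed plenty of phage while growing almost normally.

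Adopt a control that grows smoothly like the plasmid-free strain. Take forward to metal-uptake measurements only the clones that outperform it specifically in metal-poor medium.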